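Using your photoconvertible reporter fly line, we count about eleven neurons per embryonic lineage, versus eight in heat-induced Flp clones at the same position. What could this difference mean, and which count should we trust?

My best bet is that the Flp clones are missing the earliest neurons. Flp takes time to accumulate and act, so progeny born before recombination can stay unlabeled, and one or two missed ganglion mother cells would explain a gap of three. I'd provisionally favor eleven, provided you converted a single progenitor before it began producing neurons.

These are the explanations I'd consider, likeliest first.

1. The Flp clones start late. If you shock well after the neuroblast delaminates, move the shock one to two hours earlier, though preferably not before about 2.5 h after laying, when embryos tolerate it poorly. Counts rising toward eleven would support this, but unchanged counts don't exclude it. With Flybow in the nerve cord, recombination appears to follow delamination, often after the first division, so even early shocks can miss first-born cells. Other Flp systems may differ, so check for known first-born neurons, such as aCC and pCC in NB1-1. If your system uses mitotic recombination, only one daughter's descendants are labeled, and MARCM adds a delay from Gal80 perdurance.

2. Photoconversion caught a neighbor. The beam also converts above and below the focal plane, so take a stack immediately afterward and keep only embryos with one converted cell. Reduce the power and target area if needed.

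3. The methods reveal different cells. A neuronal driver can miss immature neurons, while a ubiquitous photoconvertible protein also shows glia and progenitors. Compare Elav-positive cells at the same stage, checking first that the converted signal survives fixation.

4. You are comparing different lineages. Neighboring clusters overlap, and thoracic and abdominal versions can differ in size, so match segment and axon projections as well as position.

The quickest first check is in your existing stacks. Extra cells lying deep, near the neuropil, and sharing the clone's axon bundle suggest early-born siblings. Extra cells with a separate bundle may be a second lineage, but first-born neurons can also take their own routes. Plot the individual counts too, because partial Flp clones should vary in size, though even the largest may fall short of eleven.

If it remains unclear, follow a few converted progenitors by time-lapse, or label single neuroectodermal cells with DiI and compare with the published lineages of Bossing and Schmidt and their colleagues. Until then, report both counts with their labeling times.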